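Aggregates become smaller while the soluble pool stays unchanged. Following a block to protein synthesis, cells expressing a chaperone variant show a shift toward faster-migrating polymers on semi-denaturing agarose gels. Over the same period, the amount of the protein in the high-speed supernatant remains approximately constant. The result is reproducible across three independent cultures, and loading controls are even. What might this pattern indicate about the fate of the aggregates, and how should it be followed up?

The variant may be fragmenting aggregates without dissolving them, or releasing monomer as fast as it is recaptured or degraded. With synthesis blocked, smaller polymers must come from existing material, but aggregates also keep capturing monomer. In slowly fragmented yeast prions such as weak [PSI+], the soluble pool normally falls, so a flat signal can mean enhanced release. Other proteins need their own baseline. Selective loss of the largest polymers could also shift the distribution.

Start with a mass balance, measuring total, supernatant and pellet in boiled samples at each time, with wild-type chaperone and empty vector alongside. Compare the variant's after/before soluble ratio with theirs, rather than with 1. A constant total supports fragmentation or recycling. A falling total points to clearance, which you can test with proteasome inhibition or a vacuolar protease mutant. Compare unboiled and boiled samples too, since a supernatant can contain small polymers as well as monomer.

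Next, check that the shift requires chaperone activity. If this is a yeast prion, 3 mM guanidine added with the translation inhibitor should block Hsp104-dependent fragmentation. Include wild type with guanidine too. If soluble protein falls in the controls, holds with the variant and falls again with guanidine, that indirectly supports enhanced release rather than failed capture. A propagon count or seeding assay should show more seeds per unit of aggregated protein if polymers are being cut.

Because these gels show detergent-resistant polymers rather than whole aggregates, confirm the size change on a native sucrose gradient. If recapture remains a possibility, follow a pulse-labelled pool or trap released protein with an ATPase-deficient GroEL in vitro. For now, describe the result as reduced polymer size without net solubilisation.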